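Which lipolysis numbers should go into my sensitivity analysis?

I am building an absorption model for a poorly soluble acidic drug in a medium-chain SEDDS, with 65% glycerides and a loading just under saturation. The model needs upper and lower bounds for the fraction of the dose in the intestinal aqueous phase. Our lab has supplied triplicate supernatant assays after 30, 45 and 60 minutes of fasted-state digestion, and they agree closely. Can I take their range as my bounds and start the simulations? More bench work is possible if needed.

Best answer: Ask for earlier samples first. Your three times probably describe a late plateau, and using their range could make the model look far less sensitive than it is.

With this kind of formulation, the aqueous fraction can be close to the whole dose before digestion, because a benchtop spin leaves the fine emulsion in the supernatant. It can then collapse within minutes of adding pancreatin, as drug collects in a dense oil and some precipitates. Partial recovery follows. Both of your bounds may therefore occur before your first measurement.

Here is what to request.

1. Run a pilot with the same loading and enzyme activity, covering dispersion and 5, 10, 15, 30 and 60 minutes of digestion. Since the minimum is a model input, include an earlier point too.
2. For the upper bound, sample the replicates immediately before the enzyme goes in.
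3. For the lower bound, sample at the pilot's lowest point, or at about 5 minutes if a pilot is impossible. Stop the lipase at once.
4. Give every tube the same spin, such as 15 minutes at 9,800 g and 37 °C. Draw supernatant without touching the drug-rich oil lying on the pellet.
5. Assay uncentrifuged material as well. Percent aqueous is 100 × aqueous concentration / total concentration, with both corrected for added enzyme and titrant. Use absolute concentrations if you compare different loadings.
6. Check that the upper value approaches the total and the lower one sits well beneath it. Otherwise, re-examine the time course before modelling.

Do not skip the pilot lightly, as this behaviour is documented for just one acid and its salts. Surfactant-rich vehicles may barely dip, and fed media or long-chain lipids need their own timing. Finally, these bounds include drug in micelles and droplets, so do not enter them as free drug available for permeation.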